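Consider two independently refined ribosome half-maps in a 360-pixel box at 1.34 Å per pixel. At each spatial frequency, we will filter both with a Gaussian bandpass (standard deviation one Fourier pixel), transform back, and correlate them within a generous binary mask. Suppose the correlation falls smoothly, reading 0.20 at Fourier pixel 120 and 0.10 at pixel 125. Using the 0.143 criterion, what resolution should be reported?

The box spans 360 × 1.34 = 482.4 Å, so Fourier pixel k corresponds to 482.4/k Å. Without masking, correlating two bandpassed maps is equivalent to calculating Fourier shell correlation with a weighted shell.

If the reported resolution proved wrong despite independent refinement and a smooth curve, the hidden step could be the Gaussian window, which mixes neighbouring frequencies. Because both maps are filtered, the effective weighting has a standard deviation of only 0.71 pixel. Symmetric averaging leaves a locally straight curve unchanged, so bias requires strong curvature or a steep change in power. Even a 10% power drop per pixel would shift the effective centre by roughly 0.05 pixel, whereas a 0.1 Å error needs about three pixels. That is implausible for this smooth decline.

A binary mask could also introduce shared edge features. Here, however, it is generous and applied after filtering, so it merely selects the voxels compared and cannot leak strong low-frequency signal into the band.

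Interpolation places the crossing at 120 + 5 × (0.20 − 0.143)/(0.20 − 0.10) = 122.85 pixels. This gives 482.4/122.85 = 3.93 Å, comfortably short of the 2.68 Å Nyquist limit. The resolution should be reported as about 3.9 Å.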